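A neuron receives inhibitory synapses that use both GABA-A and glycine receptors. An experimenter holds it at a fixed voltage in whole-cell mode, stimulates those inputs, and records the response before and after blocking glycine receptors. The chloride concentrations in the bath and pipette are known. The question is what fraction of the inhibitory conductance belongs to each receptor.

Each receptor contributes I = g(V − E), so:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

The current ratio equals the conductance ratio only when the last factor is one. Sharing chloride does not ensure this. The reversals can differ by 10–15 mV and lie up to about 30 mV below calculated ECl, possibly through imperfect dendritic clamp, local chloride differences or bicarbonate permeability.

Suppose V is 5 mV below E_GABA and 20 mV below E_gly. Equal conductances then produce currents in a ratio of one to four.

Differentiating removes the unknown reversal: dI/dV = g for a linear relation. We therefore need currents at many voltages, roughly −105 to +15 mV, in each cell, with and without strychnine. Correct the voltages for junction potential and series resistance, then use:

I_GABA(V) = I_strychnine(V)

I_gly(V) = I_control(V) − I_strychnine(V).

Real curves may rectify, so fit splines and take both slopes at one voltage, such as −60 mV. The desired fraction is g_GABA/(g_GABA + g_gly).

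How widely reversals differ remains unsettled, so compare your own curves' zero crossings.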